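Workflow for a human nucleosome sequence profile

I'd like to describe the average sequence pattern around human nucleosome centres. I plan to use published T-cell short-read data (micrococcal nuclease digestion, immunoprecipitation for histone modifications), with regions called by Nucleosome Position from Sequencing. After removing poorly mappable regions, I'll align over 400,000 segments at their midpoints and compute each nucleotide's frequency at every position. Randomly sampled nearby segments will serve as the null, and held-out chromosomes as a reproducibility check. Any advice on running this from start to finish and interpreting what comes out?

These nucleosomes were immunoprecipitated, so they will probably overrepresent promoters and enhancers, which are often GC-rich. That mainly shifts the profile's baseline, and your nearby null segments share the same regional composition. Antibodies recognise histone marks, so they have little means of creating a base pattern aligned to the dyad. Selection may affect its strength, but is unlikely to manufacture its shape, and I would proceed.

Keep calls of about one nucleosome's width, merge duplicates across marks, and apply the same mappability filter to the null. Extract about 150 bases on each side of each midpoint, plot observed minus null frequencies, and bootstrap by genomic block. With 400,000 segments, sampling error is roughly 0.1 percentage points per position.

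Expect G and C enrichment across the core, more A and T in the linkers, and approximate reverse-complement symmetry. Any 10-base periodicity will be weak because midpoints are imprecise, and sharp features at the ends partly reflect the nuclease's A/T cutting preference. Confirm the shape on held-out chromosomes and report it as the average profile of well-positioned, modified T-cell nucleosomes.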